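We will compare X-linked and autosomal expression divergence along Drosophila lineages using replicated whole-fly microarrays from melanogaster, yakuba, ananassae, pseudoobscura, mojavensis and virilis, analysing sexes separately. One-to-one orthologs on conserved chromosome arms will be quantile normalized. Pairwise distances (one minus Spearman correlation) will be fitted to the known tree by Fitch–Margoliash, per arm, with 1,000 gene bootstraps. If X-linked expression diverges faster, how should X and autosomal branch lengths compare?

The X-linked branches should be longer than the corresponding autosomal branches, giving a greater total tree length and an X-to-autosome ratio above one. If the acceleration is general, the excess should appear across most lineages. If it is confined to one sex or lineage, it should appear in that sex's tree or on those branches.

This follows because faster expression change reshuffles the ranking of genes more between species. The Spearman correlation falls, the distance rises, and Fitch–Margoliash assigns more length to the branches connecting those species.

One might ask whether correlation distances follow ancestry well enough for the branch lengths to mean anything. They would fail if expression had diverged so far that all pairs looked equally unrelated, or if measurement error swamped the species differences. Neither is likely for replicated profiles of conserved orthologs within one genus, where expression ranks remain strongly correlated. We are also supplying the known topology, so the distances do not have to recover it. Stabilizing selection may compress the deeper distances, but the X and autosomes span the same species and divergence times and are measured on the same arrays. Such compression would tend to understate a faster X without reversing the ordering. Array noise will mostly add length to the terminal branches of both trees.

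We will therefore compare the X with each autosomal arm, separately by sex, using total length as the main summary and individual branches to locate the effect. The gene bootstraps will provide intervals on the ratios, with the short internal branches expected to be least certain. The pseudoobscura neo-X, which corresponds to melanogaster 3L, will be kept distinct from the autosomes in that lineage. An X tree longer than those of the autosomal arms, with ratio intervals above one, will be read as faster X-linked expression divergence.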